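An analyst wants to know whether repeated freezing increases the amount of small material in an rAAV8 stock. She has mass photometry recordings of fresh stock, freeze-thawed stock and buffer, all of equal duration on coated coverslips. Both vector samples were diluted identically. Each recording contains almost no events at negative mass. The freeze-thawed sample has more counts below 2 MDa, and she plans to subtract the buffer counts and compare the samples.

A particle landing on the surface registers a positive mass, and one leaving registers a negative mass. The positive low-mass count L can be written as L = S + B + C. Here S comes from real small species, B from the buffer and instrument, and C from transient capsid contacts.

A blank contains no capsids, so it measures only B, and subtraction leaves S + C. This matters for rAAV8 on bare glass, where capsids often unbind and C can dominate. Treatments that alter sticking then alter the apparent amount of debris.

The contact term is inferred to follow U = unbinding/(binding + unbinding), counted in mirrored capsid windows, and it also produces a spread at negative low masses. These recordings have almost no negative events. Thus U is near zero in both samples, C is negligible, and the expression reduces to S ≈ L − B.

Her planned calculation is sound. She should subtract the blank over the same mass window and compare replicates. A reproducible excess indicates more small material after freezing.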